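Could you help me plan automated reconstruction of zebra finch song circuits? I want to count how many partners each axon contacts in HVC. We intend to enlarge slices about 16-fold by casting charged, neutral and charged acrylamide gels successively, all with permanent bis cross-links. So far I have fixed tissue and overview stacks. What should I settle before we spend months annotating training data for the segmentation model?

Settle the gel preparation first, because an axon that cannot be followed gives the wrong partner count. Bis leaves unreacted vinyls attached to each gel, however well you wash. Casting straight into it can couple the networks, potentially distorting thin axons in ways annotation cannot repair.

After denaturing and expanding the first gel, eliminate those vinyls using 0.2% APS and 0.2% TEMED in plain water, with monomer omitted. Allow 2.5 hours at 37 °C on a slow shaker. Remove the initiator with 30 minutes in water at that temperature and 30 more at room temperature. Label, re-expand and set the neutral gel. Then repeat the entire treatment and wash, since that gel is reactive too. Confirm that your signal persists before casting and swelling the last gel.

Pilot this beside adjacent untreated slices, as there is little evidence on how much this step contributes by itself. Register images from before and after expansion, and assess magnification, local warping and interrupted axons. Begin annotation once the preparation preserves continuity, and train on tissue prepared that same way.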